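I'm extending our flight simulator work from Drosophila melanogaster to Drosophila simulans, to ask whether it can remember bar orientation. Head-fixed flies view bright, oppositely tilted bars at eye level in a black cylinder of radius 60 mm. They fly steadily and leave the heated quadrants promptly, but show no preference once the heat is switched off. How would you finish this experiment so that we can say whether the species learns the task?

Raise the patterns before adding flies or drawing conclusions about the species. In melanogaster, eye-level patterns on black can produce almost no memory although discrimination and heat avoidance look normal. Your flies' prompt escapes therefore do not validate the display.

Start with centers at +20°, which is 60 × tan(20°), or 21.8 mm, above the eye. Measure and level each head under a scaled eyepiece, holding the clamp as it sits in the rig. Upward pitch subtracts from frontal elevation, so a head tipped up 20° would undo the move.

Treat that angle as a first guess. The guidance comes from one strain in one apparatus, and the optimum for orientation is only a trend. Test separate simulans groups at −20°, −10°, 0°, +10°, +20° and +30°. Score (safe time − punished time)/total time with the heat off, compare groups by Kruskal-Wallis test, and repeat the best position in new animals.

Confirmed preference would show that they learn the task. Failure at every elevation, alongside successful melanogaster controls, would support a difference under these conditions.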